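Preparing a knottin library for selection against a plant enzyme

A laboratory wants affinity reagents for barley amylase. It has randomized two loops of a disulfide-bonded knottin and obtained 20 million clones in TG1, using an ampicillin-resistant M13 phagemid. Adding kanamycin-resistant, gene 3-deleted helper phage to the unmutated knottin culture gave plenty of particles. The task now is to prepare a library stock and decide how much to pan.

Such pilot titers come from cells that all make one tolerated protein. A library may also encode harmful variants, and superinfecting it can yield several logs less phage. Released particles may spread those variants among producers through F pili, although this explanation is unproven and evidence covers few scaffolds.

First superinfect small parent, library and mixed cultures. A mixture yielding far below its parent share indicates suppression by the library. If the library yields well, keep superinfection. Otherwise, move production into F-negative cells:

1. Transform DH5alpha with helper DNA, since it cannot be infected, and make it electrocompetent.
2. Purify library plasmid from TG1 grown without helper.
3. Electroporate this into the helper-carrying cells. Sixty million transformants retain about 95% of 20 million equally abundant clones.
4. Recover, then grow overnight at 32°C, unbaffled, with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
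5. Titer the supernatant on TG1. At 10^10 colony-forming units per mL, panning 1 mL supplies 500 copies per clone.

After each selection, infect TG1, purify plasmid and repeat from step 3.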